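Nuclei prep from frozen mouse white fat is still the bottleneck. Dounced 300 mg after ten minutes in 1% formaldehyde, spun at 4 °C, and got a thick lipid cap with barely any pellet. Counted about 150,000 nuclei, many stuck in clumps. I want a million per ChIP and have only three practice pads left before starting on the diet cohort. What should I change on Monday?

I'd isolate the nuclei first, remove the fat, and then fix. Most likely yours are trapped in the lipid cap, because fixed adipocytes resist douncing and cold fat congeals around them. Fixation also glues nuclei to debris, which would explain the clumps.

On Monday, pulverise 300 mg under liquid nitrogen and let it thaw in 3 to 5 ml of 250 mM sucrose, 10 mM HEPES pH 7.5, 10 mM KCl, 1.5 mM magnesium chloride and 0.1% NP-40, with protease inhibitors. Avoid Tris, which consumes formaldehyde. Give it about ten loose and ten tight strokes, filter at 100 µm, and spin at 500 g for ten minutes in a swinging bucket. Remove the cap first, then the supernatant, and move the pellet to a clean tube with a fresh tip so it doesn't collect fat from the walls.

Wash once, resuspend thoroughly, and fix in 1% formaldehyde for five minutes at room temperature. Quench with 125 mM glycine, wash with 0.5% BSA in the buffer to limit sticking, and filter at 40 µm. Use low binding tubes throughout.

Check the homogenate, cap, filter residue and pellet with DAPI, since lipid droplets confuse brightfield counts. Nuclei in the cap call for rehomogenising it in fresh buffer and spinning again. Tissue on the filter means finer grinding, while stringy DNA means fewer strokes or less detergent.

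This order suits histone marks. For a labile transcription factor, fix the frozen powder first, then dounce in 0.5% NP-40 and re-extract the cap. Split your first pad between the two methods, refine the winner on the second, and take the third through sonication and ChIP-qPCR.

A million from 300 mg may still be a stretch, and obese fat gives fewer nuclei per gram, so plan on more tissue for the cohort. If you remain short, histone ChIP usually works with 100,000 to 500,000 nuclei, and CUT&RUN with 50,000 to 100,000.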